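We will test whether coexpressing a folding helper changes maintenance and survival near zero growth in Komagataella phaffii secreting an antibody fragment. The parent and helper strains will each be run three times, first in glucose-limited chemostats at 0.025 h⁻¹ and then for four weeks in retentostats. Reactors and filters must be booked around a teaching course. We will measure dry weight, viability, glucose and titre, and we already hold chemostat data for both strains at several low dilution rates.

**Chemostat duration.** Every culture will switch at confirmed steady state, with a target of 280 hours, or seven volume changes. We will accept 268 to 292 hours as a working window. Inoculation will be scheduled backward from a secured filter booking and postponed if that booking moves.

A minimum of five volume changes would not be enough, because it addresses only medium washout. About a week of extra slow cultivation can nearly double subsequent maintenance and lower viability and biomass yield, although it adds few generations. Unequal waits could therefore create or conceal an effect of the helper.

**Deviations.** Before fitting, we will tabulate dilution rate multiplied by chemostat hours for each run. Runs outside the window will be reported separately and replaced. We provisionally expect overruns to show higher maintenance and poorer survival, but will apply no numerical correction.

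**Estimation.** Each biomass curve will be fitted using qS = μ/YXS + mS + qP/YPS. Here qS and qP are glucose uptake and production per viable biomass, μ is growth rate, mS is maintenance, and the Y terms are maximum biomass and product yields. Viability will be measured throughout and death modelled, because dead cells stay in the vessel. Strains will be compared with the run as the unit of replication.

**Prediction check.** For each strain, we will regress product-corrected chemostat uptake on growth rate in moving windows of three dilution rates, then predict accumulation using parameters from the range where they stabilize. Neglecting production and death, viable biomass approaches perfusion rate times feed glucose divided by mS, so doubled maintenance halves the plateau. Any shortfall will prompt checks of chemostat duration, filter leakage and feed before we attribute it to the strain.

**Limits.** Evidence for the duration effect is narrow, with no established mechanism or threshold. We will widen our window only if replicated runs at two or more durations agree.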